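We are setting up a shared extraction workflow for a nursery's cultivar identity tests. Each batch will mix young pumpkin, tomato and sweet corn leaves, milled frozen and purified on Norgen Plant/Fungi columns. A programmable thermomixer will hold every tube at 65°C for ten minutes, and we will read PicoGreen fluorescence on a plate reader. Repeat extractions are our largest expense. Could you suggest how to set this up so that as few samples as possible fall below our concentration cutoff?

Your reader sees only DNA that the column captured, and hotter lysis does not always increase that amount. With this CTAB kit, heat can reduce recovery from young eudicot crop leaves, possibly by extracting mucilage that hinders binding.

Sort each batch into two racks. Give pumpkin and tomato ten minutes at about 25°C, with two or three inversions, and keep them off cold surfaces so the CTAB stays dissolved. Expect about half again as much DNA from tomato and possibly triple from squash types, generally with improved A260/A230. Leave sweet corn at 65°C, because grasses may lose yield unheated.

This guidance comes from one laboratory and few species, so validate it on your material. For each crop, divide about ten frozen powders equally between the temperatures. Calculate exp(mean(ln(unheated yield / heated yield))) and apply a Wilcoxon signed-rank test to the pairs. Analyze each crop separately, since a pumpkin gain could conceal a corn loss. Confirm intact DNA on a gel, then save the better temperature for each crop.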